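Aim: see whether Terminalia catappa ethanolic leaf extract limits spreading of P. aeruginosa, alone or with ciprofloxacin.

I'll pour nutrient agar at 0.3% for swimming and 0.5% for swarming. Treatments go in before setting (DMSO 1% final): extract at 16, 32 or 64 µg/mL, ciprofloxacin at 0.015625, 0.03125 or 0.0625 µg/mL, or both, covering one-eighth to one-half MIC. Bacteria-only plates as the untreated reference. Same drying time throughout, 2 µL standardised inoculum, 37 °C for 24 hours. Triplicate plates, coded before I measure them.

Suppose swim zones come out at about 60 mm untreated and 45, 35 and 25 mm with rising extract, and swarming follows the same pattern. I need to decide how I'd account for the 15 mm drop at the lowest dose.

I'm measuring how far a population travels, so I'll follow it from the drop outward. The same inoculum lands on equally dried agar, multiplies, consumes nutrients and swims up the resulting gradient until I measure its visible edge. On treated plates it meets both extract and DMSO, which is barely volatile and stays through pouring and drying. The reference has neither, so could the solvent account for the 15 mm?

It would have to cut the diameter by a quarter on its own. P. aeruginosa generally tolerates 1% DMSO well, so my rough expectation is zero to a few millimetres. DMSO is also constant across the doses, so the further fall from 45 to 25 mm belongs to the extract. Extending the line through the two lowest doses back to zero gives 55 mm, and allowing for the curve steepening at low doses brings me near 60 mm. That is only an extrapolation, but it leaves no large step needing a solvent explanation.

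Next I wonder where the extract goes. Some tannins may bind peptides in the medium or oxidise in warm agar, which would mainly lower the available dose. What remains could slow multiplication as well as movement, and cells too sparse to see are left out of my diameter. At one-eighth MIC, I doubt slower growth explains the whole drop, though it becomes more plausible at half MIC and with ciprofloxacin. Either route limits spreading, so I would need growth curves only to claim a specific effect on motility.

I would attribute the 15 mm drop mainly to the extract, as the first step of a dose-dependent reduction in spreading. I'd report it as 25% below untreated for 16 µg/mL extract in 1% DMSO, and pour DMSO-only plates alongside to measure the solvent's share, expecting them to come out close to 60 mm.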